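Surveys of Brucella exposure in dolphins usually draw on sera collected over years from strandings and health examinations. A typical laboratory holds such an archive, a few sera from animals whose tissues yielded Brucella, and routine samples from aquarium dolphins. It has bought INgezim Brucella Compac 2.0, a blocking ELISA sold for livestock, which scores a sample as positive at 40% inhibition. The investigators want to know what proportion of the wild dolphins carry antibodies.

Dilute dolphin serum to a final 1:20, using 5 µL of serum and 95 µL of diluent per well, and keep the 40% cut-off. The livestock dilutions inflate seroprevalence. Anything that hinders the kit's antibody counts as inhibition, and concentrated dolphin serum probably blocks it nonspecifically or through cross-reaction. Expect roughly a fifth to a quarter of unexposed animals to read positive at 1:5, and fewer at 1:10. At 1:40, infected animals begin to escape detection.

The support for 1:20 is thin, especially for weak or early responses, so report it as provisional and check it locally. Take culture-confirmed sera as positives. As negatives, take dozens of sera from dolphins under human care with no wild contact, no compatible illness and previous negative serology. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density). Among dilutions giving no false positives, choose the one detecting the most confirmed cases. Recheck it on independent sera where possible, and give confidence intervals.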